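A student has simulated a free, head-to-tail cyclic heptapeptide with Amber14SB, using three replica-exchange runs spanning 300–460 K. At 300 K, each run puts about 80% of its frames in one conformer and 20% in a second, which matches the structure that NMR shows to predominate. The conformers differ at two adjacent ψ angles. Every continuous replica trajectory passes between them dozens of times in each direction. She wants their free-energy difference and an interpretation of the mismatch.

Start from how the frames accumulate. Call the conformers A and B, with effective rates a for A to B and b for B to A. Then

dp(A)/dt = −a·p(A) + b·p(B).

Since p(A) + p(B) = 1, the population approaches b/(a + b), and memory of the start decays as exp[−(a + b)t].

In a small ring, conversion can require neighboring ψ angles to flip together. If this makes (a + b)t small, repeated runs can agree simply because they stay in the same basin. Crossings are then absent or one-way, and a hotter ladder is needed before judging the model.

Here every replica crosses dozens of times each way, so (a + b)t is large and the start has been forgotten. The usual Boltzmann relation applies. After discarding equilibration, count the 300 K frames and calculate

F(B) − F(A) = −RT ln[p(B)/p(A)] = −0.596 ln(0.20/0.80) ≈ 0.8 kcal/mol.

Estimate the uncertainty from the spread among runs. She can report that the model favors the wrong conformer at equilibrium, although these data do not separate the force field's contribution from the solvent's.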